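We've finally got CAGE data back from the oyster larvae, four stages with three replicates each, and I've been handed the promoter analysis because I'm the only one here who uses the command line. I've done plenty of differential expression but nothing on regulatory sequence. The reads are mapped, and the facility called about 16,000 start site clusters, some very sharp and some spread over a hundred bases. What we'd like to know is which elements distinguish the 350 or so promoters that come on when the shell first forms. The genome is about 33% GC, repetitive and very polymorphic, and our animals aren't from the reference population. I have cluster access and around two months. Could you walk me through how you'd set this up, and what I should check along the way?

I'd compare the 350 with matched, expressed promoters, treating core elements and upstream motifs separately.

- Spend two weeks on the start sites. Check replicate clustering, mapping rates and correction of CAGE's extra 5' G. In CAGEr, get each cluster's dominant start and interquantile width, splitting sharp from broad at roughly ten bases. Expect a pyrimidine-purine initiator, and TATA near -30 in some sharp promoters.
- Check for reference bias. If mismatches are costing reads, remap more tolerantly or against a variant-corrected reference. Remove duplicate haplotype copies.
- Define the shell set with DESeq2, then choose 2,000 or so controls matched for GC, shape and expression. Matching matters because composition differences can otherwise pass for motifs.
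- Extract strand-aware windows of -50 to +50 for core elements and -500 to +100 for other motifs. Run STREME at widths 6 to 15, with and without repeat masking, then SEA with JASPAR, Tomtom for likely families and CentriMo for position.
- Trust motifs that survive new control sets and aren't confined to one gene or repeat family. Random sets of 350 show you what noise looks like.

If the 350 are noticeably more AT-rich than your other promoters, matching may also hide real AT-rich motifs, so search against all promoters too and check any extra hits against dinucleotide-preserving shuffles and for position and conservation. If little emerges, extend to 2 kb or narrow to known shell field genes, since whole larvae switch on several programmes at once. Keep the last fortnight for checking conservation in related oysters, and sequence promoters from your own animals before designing reporters.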